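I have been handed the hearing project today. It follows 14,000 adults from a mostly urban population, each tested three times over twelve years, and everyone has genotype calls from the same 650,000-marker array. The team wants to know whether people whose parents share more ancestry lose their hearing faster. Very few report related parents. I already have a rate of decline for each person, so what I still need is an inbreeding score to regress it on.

My reflex is F_UNI, but harmful recessives seem mostly rare, so chance homozygosity at common SNPs would act as measurement error. My slope would shrink to about var(F_ROH)/var(F_UNI) of the F_ROH slope, a severe loss in people this outbred. Long runs of homozygosity make even untyped rare variants homozygous. I'll therefore calculate F_ROH, summing autosomal runs over 1.5 Mb in kilobases and dividing by 3,000,000, then regress decline on it, age, sex and ten principal components. Evidence is mixed, so I'll also fit both scores together and see whether F_ROH keeps the effect.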